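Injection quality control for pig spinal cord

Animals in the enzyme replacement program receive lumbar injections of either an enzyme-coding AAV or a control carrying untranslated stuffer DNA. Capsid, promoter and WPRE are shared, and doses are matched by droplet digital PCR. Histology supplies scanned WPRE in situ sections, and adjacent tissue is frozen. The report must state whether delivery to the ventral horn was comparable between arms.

1. Record beforehand that controls should look paler and dotted, while enzyme-expressing cells should look filled. RNA lacking a reading frame is probably retained in nuclei or cleared sooner, so comparing stain density can falsely suggest underdosing, even when more control vector is given.
2. Set detection against uninjected cord so that single dots register. A threshold suited to filled motor neurons can miss control cells.
3. Enclose the region containing labeled cells on each section. Report its total area within the ventral horn divided by total ventral horn area. This is the main delivery readout because, unlike stained-pixel area, it depends little on filling.
4. Assay vector genomes per host genome in the frozen tissue before claiming equal delivery, since DNA counts do not depend on the transcript's fate.
5. Investigate absent or misplaced label, but keep animals with faint dots throughout the target, as that pattern fits a good injection.
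6. Examine counterstained pilot sections at high power. The expectation comes from limited rodent evidence, and these safeguards have not been validated.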